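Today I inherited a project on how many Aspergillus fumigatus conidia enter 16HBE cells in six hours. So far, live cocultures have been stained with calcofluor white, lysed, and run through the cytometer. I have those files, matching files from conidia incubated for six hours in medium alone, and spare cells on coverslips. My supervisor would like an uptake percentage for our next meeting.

I cannot equate dim with ingested. Conidia can stain poorly just from being cultured with epithelium, and the medium-only control misses that effect despite its matching age. Its gate could greatly inflate uptake.

I will infect the coverslips with prelabeled conidia, fix at six hours, and outline the membranes with fluorescent wheat germ agglutinin. In confocal z-stacks spanning the cells, only conidia fully enclosed in orthogonal views will count as internal. My supervisor will get 100 × internal / (internal + surface-bound), described as a percentage of cell-associated conidia.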